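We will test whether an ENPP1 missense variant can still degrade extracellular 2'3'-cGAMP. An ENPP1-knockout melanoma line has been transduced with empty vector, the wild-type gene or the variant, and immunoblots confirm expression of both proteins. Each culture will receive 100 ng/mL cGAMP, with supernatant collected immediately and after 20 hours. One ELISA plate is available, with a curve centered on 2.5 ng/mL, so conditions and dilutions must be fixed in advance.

Cells will be washed into medium containing 10% charcoal-stripped FBS, with cell-free wells run alongside. Soluble ENPP1 in untreated FBS would make even an inactive variant appear to degrade cGAMP. Stripped FBS can lack this activity despite keeping most of its protein, so we predict that empty-vector and cell-free wells will finish near 100 ng/mL. A catalytically dead variant should do the same.

Those samples and all starting samples will be diluted 100 / 2.5 = 40-fold. Loading them nearly neat, in anticipation of serum-driven decay, would waste the plate on out-of-range readings. Wild-type and variant endpoints will be read at both 40-fold and 4-fold.

We define R as final concentration over starting concentration, and cellular loss as 1 − R(cells) / R(cell-free). Parallel wells given an ENPP1 inhibitor 30 minutes before dosing will test whether any loss is preventable. Loss with empty vector will prompt a check for residual growth medium.

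Because this serum property is documented for only one product, we will confirm nearly full cell-free recovery before interpreting the variant.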